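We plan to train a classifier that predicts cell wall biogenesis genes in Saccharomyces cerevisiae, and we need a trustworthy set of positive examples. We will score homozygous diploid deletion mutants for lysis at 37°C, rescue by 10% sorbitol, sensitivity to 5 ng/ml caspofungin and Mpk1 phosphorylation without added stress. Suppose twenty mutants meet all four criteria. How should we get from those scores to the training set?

Start from what produces the scores. A cell bursts when its wall cannot contain the pressure inside. Sorbitol reduces the osmotic difference, caspofungin inhibits glucan synthesis, and Mpk1 responds to wall stress. All four scores therefore report a stressed wall, and their agreement cannot identify the cause.

Diploid S288c lacking RGC1 and RGC2 meets every criterion because it retains glycerol, which probably raises turgor. Your classifier would learn two regulators of glycerol export as wall builders. How many of your twenty are similar is an open question, so you need measurements that separate the causes.

1. Grow each mutant, wild type and an fps1Δ positive control to log phase in YPD without stress. Separate the cells from the medium, extract them and assay glycerol.

2. Correct for the amount of cells: G = (glycerol concentration × extract volume) / (A600 × culture volume). Divide each G by the wild-type value. Provided fps1Δ reads high, this ratio is your main sorting criterion.

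3. Wash cells grown at 30°C, resuspend them in water at an A600 near 0.7, and add Zymolyase 20T to 150 µg/ml. Follow A600 alongside wild type and no-enzyme controls. You would expect a wall mutant to clear quickly, whereas rgc1Δ rgc2Δ clears slowly. The rate reflects digestibility and does not measure strength.

4. Where glycerol is several-fold high, delete both GPD1 and GPD2 to stop its synthesis. Retest lysis, caspofungin sensitivity and Mpk1 phosphorylation. The double deletion relieves all three in rgc1Δ rgc2Δ, while neither single deletion stops lysis.

5. Make the same deletions in a known wall mutant, since they might rescue a real wall defect too.

Exclude genes whose mutants have high glycerol and are rescued when that control is not. Leave ambiguous cases out of training. Take the mutants with normal glycerol forward as wall or signaling candidates, and choose your positives from them.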